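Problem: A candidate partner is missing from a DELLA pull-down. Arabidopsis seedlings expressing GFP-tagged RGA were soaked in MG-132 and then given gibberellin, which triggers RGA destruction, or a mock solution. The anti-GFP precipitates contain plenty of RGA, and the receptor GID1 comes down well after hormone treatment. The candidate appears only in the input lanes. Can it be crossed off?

Keep the candidate for now. Blocking the proteasome can weaken a real interaction while improving recovery of the bait and another partner, so strong RGA and GID1 bands cannot validate this negative.

Run a gibberellin time course without MG-132 and choose an early harvest with usable RGA remaining. Then compare mock and hormone treatments, each with and without inhibitor, dividing background-subtracted candidate signal by precipitated RGA signal. Use more seedlings if bait is scarce. Evidence for such interference is thin, and this comparison will show whether it affects your protein.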